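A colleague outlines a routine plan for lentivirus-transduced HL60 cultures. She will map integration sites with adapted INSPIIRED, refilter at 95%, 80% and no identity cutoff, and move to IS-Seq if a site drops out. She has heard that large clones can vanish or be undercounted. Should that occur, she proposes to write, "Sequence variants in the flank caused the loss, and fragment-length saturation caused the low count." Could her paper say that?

The workflow is sensible, but that sentence overstates both causes. If relaxing the filter restores a site, she can state that its reads scored below the cutoff. Differences from the reference are one possible reason, alongside untrimmed bases or read errors. Exhaustion of fragment lengths is the probable explanation for undercounting. Any improvement with IS-Seq belongs to the whole package, including its libraries, and cannot be credited to BWA alone.

She should write, "Reads from this site fell below the identity cutoff, and shear lengths underestimated the clone, probably through saturation."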